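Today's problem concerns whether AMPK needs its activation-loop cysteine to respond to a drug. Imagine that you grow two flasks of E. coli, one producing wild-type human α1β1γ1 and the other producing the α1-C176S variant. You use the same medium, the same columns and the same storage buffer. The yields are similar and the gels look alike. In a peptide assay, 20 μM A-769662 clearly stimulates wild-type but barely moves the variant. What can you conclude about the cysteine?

You can conclude very little yet, because these proteins probably differ by more than one sulfur atom. While wild-type sits inside the bacterium, it phosphorylates itself on Ser108 of β1, reaching around 60% occupancy without any Thr172 phosphorylation. The serine variant does not detectably do so. That phosphate braces the drug pocket between the kinase domain and the β subunit, so your assay has compared enzymes with differently prepared pockets.

Why should the cysteine matter? Its oxidation during expression might give wild-type some activity, but that idea is untested. The observation itself has little independent support, so check it in your own material and do not extend it to other substitutions or isoforms.

Begin by confirming that you changed the residue two places after conventional Thr172. Then load equal amounts of both untreated proteins, plus CaMKK2-treated wild-type to prove that your antibodies work. Total α1 checks loading, and total β1 excludes a lost subunit. Neither untreated protein should show pThr172, and only wild-type should show pSer108.

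Now, before anyone throws the variant away as misfolded, give it A-769662 and AMP together. They should activate it synergistically even without those phosphates.

Then comes the step that answers our question, which is to make the phosphorylation equal. You can dephosphorylate both proteins. Alternatively, incubate both with CaMKK2 and MgATP, so that Thr172 is phosphorylated and Ser108 autophosphorylation follows. Sample over time until both sites level off. Use mass spectrometry to confirm occupancy where possible, since a mutation so close to Thr172 could mislead the antibody.

Finally, repeat the assay. After CaMKK2, the variant should respond to A-769662 alone and to AMP alone. Only a difference that survives matching argues for a further role of the cysteine. Notice, too, that your untreated variant is a useful reagent: it is regulatable AMPK with an empty Ser108, and you needed no phosphatase to make it.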